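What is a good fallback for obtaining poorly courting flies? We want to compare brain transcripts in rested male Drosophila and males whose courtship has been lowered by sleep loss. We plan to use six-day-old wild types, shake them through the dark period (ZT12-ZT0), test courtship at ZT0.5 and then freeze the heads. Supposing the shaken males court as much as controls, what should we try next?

Best answer: Your recipe fixes both how long the treatment lasts and when it ends. When such a recipe fails, it is tempting to increase the force, but the missing ingredient may be duration or timing, and extra force brings effects of its own.

Here, near-normal courtship is the expected outcome of one shaken night. Arousal at lights-on is a possible, untested explanation. Giving up would cost you a workable model, while shaking harder could fill your gene list with responses to injury.

Change the schedule instead. Twelve hours from ZT16 to ZT4 reduces courtship, and sixteen hours impairs it severely. I would use ZT12-ZT4 at 15 seconds per minute, testing 30 minutes afterwards and collecting rested heads at the same hour.

Add a third group shaken from ZT20 to ZT4 at 30 seconds per minute. This holds total agitation and end time constant, and these males should court much more. Transcripts that change equally in both shaken groups may reflect the shaking, so give priority to those that distinguish the sixteen-hour group.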